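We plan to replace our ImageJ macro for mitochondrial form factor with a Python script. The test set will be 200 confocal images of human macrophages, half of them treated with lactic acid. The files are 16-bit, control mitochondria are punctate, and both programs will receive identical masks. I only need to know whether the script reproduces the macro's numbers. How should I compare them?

Scoring near-circular objects by outline does give me pause, because quite different events can distort a circle equally. With punctate mitochondria, fragmentation can raise form factor, probably through budding, and so be misread as fusion. That may well happen in your treated cells.

It only does harm, however, when someone translates the score into biology. You are asking whether two calculations agree on identical masks, and a bud gives both the same pixels to work with.

Run an ordinary agreement test. Choose a tolerance, match the objects, and plot each pair's difference against its mean. If they diverge, check how each program estimates perimeter. If they agree across the range, adopt the script.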